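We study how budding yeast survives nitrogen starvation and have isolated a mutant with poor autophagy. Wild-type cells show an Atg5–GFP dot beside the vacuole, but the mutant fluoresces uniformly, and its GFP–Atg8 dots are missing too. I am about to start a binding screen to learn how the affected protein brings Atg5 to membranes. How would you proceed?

First find out whether Atg5 has left membranes at all. Dispersed, bound protein can look uniform, so your screen might pursue a step that still works.

Harvest fed and starved cells of both strains under your imaging conditions. Lyse them cold without detergent, remove debris, retain some lysate and pellet membranes, for example at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for Atg12–Atg5 and Atg18, using Dpm1 and Pgk1 as membrane and soluble markers. Divide the mutant pellet's target/Dpm1 ratio by the wild type's. Also resolve Atg8–PE early in starvation on a 13% gel with 6 M urea, alongside an atg5 deletion strain that cannot make it.

Go ahead with the screen if Atg5 leaves the pellet while its total stays constant. If it remains or increases and Atg8–PE declines, look after binding, at or before lipidation. If both are preserved, investigate assembly. Use a detergent control to test for aggregates, and remember that pelleting does not reveal which membrane a protein occupies.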